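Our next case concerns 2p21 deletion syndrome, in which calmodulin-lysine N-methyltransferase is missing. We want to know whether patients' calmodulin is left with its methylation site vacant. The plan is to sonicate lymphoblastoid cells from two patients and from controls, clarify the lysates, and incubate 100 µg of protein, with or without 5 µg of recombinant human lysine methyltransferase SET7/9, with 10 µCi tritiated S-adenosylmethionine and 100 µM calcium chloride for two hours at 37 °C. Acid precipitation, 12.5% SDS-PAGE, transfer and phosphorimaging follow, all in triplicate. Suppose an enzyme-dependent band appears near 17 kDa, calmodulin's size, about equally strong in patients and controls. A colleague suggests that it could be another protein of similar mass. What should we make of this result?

The logic I want from this assay is that a vacant site accepts labelled methyl groups while an occupied one cannot. Control calmodulin is largely trimethylated at lysine 115, so it should stay nearly dark, while unmethylated patient calmodulin should light up. That only works if the added enzyme methylates that lysine.

Here the enzyme is SET7/9, which is mainly a monomethyltransferase for histone H3 lysine 4 and similar motifs in other proteins. Calmodulin's lysine 115 is modified by its own dedicated enzyme, which recognises the folded structure around the site. I have no reason to expect SET7/9 to substitute, and adding calcium will not give it that specificity. Patient calmodulin could be entirely unmethylated and still take up no label.

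So is the colleague right about the band? Gel position alone can be reasonably persuasive when the enzyme is highly specific, but this enzyme has many substrates. Histone H3 runs at about 15 to 17 kDa, is abundant, and is released when sonication shears chromatin into fragments that survive clarification. Much of its lysine 4 is unmethylated, and it should be similarly available in patients and controls. That explains the size, the enzyme dependence and the equal intensity. Labelling of SET7/9 itself would appear much higher, at roughly 40 to 50 kDa.

I would read the band as most likely histone H3, and the result as saying nothing about whether patients' calmodulin is methylated. I would repeat the assay with recombinant calmodulin-lysine N-methyltransferase, using bacterially expressed, unmethylated calmodulin as a positive control. A vacant site should then give a strong band in patients and little in controls. I would confirm its identity by a calcium-dependent mobility shift or phenyl-Sepharose binding, and establish the state of lysine 115 directly by mass spectrometry.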